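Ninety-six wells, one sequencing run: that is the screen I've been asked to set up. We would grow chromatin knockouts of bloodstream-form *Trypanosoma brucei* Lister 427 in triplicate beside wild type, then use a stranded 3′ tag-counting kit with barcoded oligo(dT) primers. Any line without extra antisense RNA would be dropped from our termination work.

These tags arise from priming on poly(A) tails, so I'd mostly count polyadenylated antisense. In bloodstream Lister 427, poly(A)-selected libraries catch termination-site peaks after DNA base J loss, but only rRNA-depleted libraries catch the near doubling after histone variant H4v loss. Should tag counting share that gap, I could discard real hits.

I'll split every DNase-treated sample between stranded poly(A) and depleted libraries, normalize antisense per million mapped reads, and divide knockout by wild type within each preparation. A reproducible peak or broad rise in either keeps the line in.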